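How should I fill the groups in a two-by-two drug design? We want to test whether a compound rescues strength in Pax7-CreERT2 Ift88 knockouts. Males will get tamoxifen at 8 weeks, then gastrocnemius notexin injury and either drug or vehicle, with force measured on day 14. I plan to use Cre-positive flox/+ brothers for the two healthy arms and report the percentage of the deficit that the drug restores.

Fill those arms with Cre-positive +/+ brothers given the same tamoxifen. Under your conditions, flox/+ mice are already partly affected, with stem cell ciliation and force recovery lying between wild type and knockout.

Percent rescue is 100 × (treated knockout − vehicle knockout) / (vehicle control − vehicle knockout). Heterozygous controls, alone or mixed with wild type, shrink that denominator and inflate any rescue. A compound that only lifted knockouts to the heterozygote level could look like a cure. Give any flox/+ mice separate arms, and calculate rescue against +/+.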